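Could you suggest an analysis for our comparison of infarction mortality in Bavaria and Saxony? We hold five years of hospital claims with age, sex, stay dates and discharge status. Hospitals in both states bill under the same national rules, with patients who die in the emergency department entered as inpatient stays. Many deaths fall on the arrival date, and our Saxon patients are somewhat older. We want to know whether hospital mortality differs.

Most people would start by dividing in-hospital deaths within 30 days by inpatient cases, and here that is right. It misleads when one system bills early deaths as outpatient visits while the other counts them as admissions. Your states both enter them as inpatient stays, so there is nothing to restore, and dropping same-day stays would waste real outcomes. Keep those stays, apply one transfer rule, standardize by age and sex, and report the ratio with its confidence interval. A difference alone will not establish better care.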